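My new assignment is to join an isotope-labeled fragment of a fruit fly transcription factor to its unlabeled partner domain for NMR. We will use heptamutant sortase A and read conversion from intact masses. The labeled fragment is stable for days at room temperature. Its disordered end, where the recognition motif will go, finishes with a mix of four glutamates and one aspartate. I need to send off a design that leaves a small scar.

That acidic patch would sit right against the motif, where it could hold back ligation however floppy the chain is. I will spend one extra residue and separate them with a glycine. Ten residues of glycine and serine might get me there in half an hour, but my fragment is stable and the scar matters, so I can wait several hours at room temperature. The precedent is slim, and my partner domain will be at modest excess, which may lower both rate and yield. I will follow a small reaction at the real concentrations before committing the labeled stock.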